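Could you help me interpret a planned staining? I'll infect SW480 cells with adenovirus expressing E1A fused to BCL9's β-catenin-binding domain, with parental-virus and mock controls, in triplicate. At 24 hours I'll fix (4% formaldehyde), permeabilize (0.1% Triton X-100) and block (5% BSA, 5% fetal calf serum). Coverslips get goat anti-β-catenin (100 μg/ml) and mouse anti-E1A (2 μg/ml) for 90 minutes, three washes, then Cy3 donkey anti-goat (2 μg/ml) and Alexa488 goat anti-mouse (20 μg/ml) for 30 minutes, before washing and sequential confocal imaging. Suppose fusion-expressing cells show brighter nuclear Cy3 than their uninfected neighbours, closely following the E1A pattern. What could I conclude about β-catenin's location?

The interpretation depends on what the Cy3 antibody can bind. Ordinary nonspecific sticking should be modest after this block, and would largely appear in mock cells and uninfected neighbours too. It would hardly reproduce the E1A pattern.

A specific interaction matters much more. The Alexa488 anti-mouse secondary is itself goat IgG, so it is a target for the Cy3 donkey anti-goat. They are mixed at roughly 130 nM and 13 nM, respectively. With a typical association rate of roughly 100,000 per molar per second, the anti-goat will bind goat IgG in solution within a minute or so of a 30-minute incubation. The concentrated goat primary offers little protection, since its unbound excess has already been washed away.

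The tenfold excess of goat secondary therefore soaks up much of the Cy3 reagent, weakening true β-catenin staining. The resulting complexes can still bind mouse anti-E1A, delivering up to roughly one Cy3 antibody per ten Alexa488 antibodies to an abundant nuclear protein. That could readily produce bright nuclear Cy3 that follows E1A. Sequential imaging cannot remove it, because the Cy3 is physically there. Mock cells will look clean, while parental-virus cells should show the same artefact in proportion to their E1A staining.

Nothing could be concluded about β-catenin relocation, since this image is expected whether or not the fusion recruits it. Replace the goat anti-mouse with Alexa488 donkey anti-mouse, using secondaries cross-adsorbed against the other primary's species, and preferably block with donkey serum, since anti-goat can recognise bovine IgG. Include fusion-infected cells stained without anti-β-catenin, which should have no nuclear Cy3. Nuclear enrichment that persists with the corrected staining and exceeds the parental control at similar E1A levels would support recruitment.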